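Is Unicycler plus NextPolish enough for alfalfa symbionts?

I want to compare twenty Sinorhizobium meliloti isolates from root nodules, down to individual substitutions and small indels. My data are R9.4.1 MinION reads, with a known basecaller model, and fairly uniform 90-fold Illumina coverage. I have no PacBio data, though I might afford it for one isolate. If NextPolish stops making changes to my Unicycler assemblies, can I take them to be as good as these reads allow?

Not on that basis. When NextPolish stops editing, it has run out of errors it can recognise, and others can remain.

In closely related Salmonella Newport, with your assembler and read types, NextPolish alone leaves a few dozen errors in the reliably scorable parts of the genome. Running medaka, which corrects the sequence from nanopore reads, before NextPolish reduces that to a handful. This is easy to miss, because straight after medaka those genomes carry a couple of thousand errors.

I wouldn't promise you the same outcome in Sinorhizobium. If it applies, though, some of your apparent variants would be mistakes that a few minutes of extra computing could have helped remove. Find out on one or two isolates.

1. Save the Unicycler assembly as the common starting point.
2. Make version A by running NextPolish for four rounds.
3. Make version B by running medaka once, set to your basecaller's model, and then NextPolish for four rounds. Don't abandon B because it looks bad halfway, and don't substitute Pilon or ntEdit, which leave medaka's damage partly or largely unrepaired in Newport.
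4. Align finished A and B, for example with MUMmer's dnadiff, to get the positions where they differ.
5. Work out which is right at each position. The best judge is a PacBio HiFi reference from that same isolate, disregarding its weakly supported stretches. If you can't get one, try viewing both read sets at each site. Within single-base runs, a weak spot for nanopore, side with Illumina reads that map to just one place.
6. Tally the mistakes in each version, without expecting either to be perfect.

Where most positions can't be called either way, drop them from your between-isolate comparisons. Otherwise follow the tally. Stay with A if B is equal or worse, and process the remaining isolates like B if it is right at most positions.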